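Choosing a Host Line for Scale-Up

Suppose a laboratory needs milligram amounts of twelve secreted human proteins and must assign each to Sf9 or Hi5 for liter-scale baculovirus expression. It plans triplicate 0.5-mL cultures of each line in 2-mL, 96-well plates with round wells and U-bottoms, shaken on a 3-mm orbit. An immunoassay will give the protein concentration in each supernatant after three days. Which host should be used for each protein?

The comparison is useful only if the plate suits both hosts, so run it at 1,200 rpm. Below that speed, Hi5 and infected Sf9 can settle in these wells. Gentle shaking risks poor Hi5 growth and erratic Sf9 results, with settling the likely reason. A protein could then be assigned to Sf9 even though Hi5 would make more of it in a flask.

It is tempting to choose the lowest speed at which healthy Sf9 grow well. However, infection enlarges the cells, and sinking speed rises with the square of diameter. At unchanged density, a quarter more diameter means about 1.6 times the sinking speed.

Proceed as follows.

1. Confirm the 3-mm orbit in the shaker's specifications. Set 1,200 rpm, 27 °C and about 70% relative humidity.
2. Amplify each virus in 1.0 mL of Sf9 under a breathable seal for up to four days. This speed gives titers comparable to those of conventional cultures.
3. Look for weakly infected wells, using a fluorescent marker if one is available. They occur even at the right speed, and a second amplification can make visible infection more uniform.
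4. Dispense 0.5-mL cultures from one well-mixed suspension of each line, and infect three wells per protein per host.
5. Seal the plates and return them to 1,200 rpm for the full three days. Do not slow the shaker to protect the infected cells, since both lines express at this speed.
6. Pellet the cells, assay the supernatants, and calculate the mean and spread for each protein in each host.

Take each protein forward in the host with the clearly higher yield. Where the difference is no larger than the scatter among replicates, use whichever line is more convenient to grow.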